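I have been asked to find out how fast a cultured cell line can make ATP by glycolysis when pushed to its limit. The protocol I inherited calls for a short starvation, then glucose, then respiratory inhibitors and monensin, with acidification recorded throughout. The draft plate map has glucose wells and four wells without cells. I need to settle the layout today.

Above all, I need to add wells of cells that never get sugar, some with glutamine alone and some with pyruvate alone, on exactly the same starvation and injection schedule.

My instinct says they will read zero, since there is no glucose and no respiratory CO₂. Yet after these drugs such cells can show roughly a sixth of the glucose value, for reasons nobody has pinned down. Could anything already planned catch that? The blanks have no cells, the respiratory correction vanishes after inhibition, and a zero before injection says nothing about afterward. That fraction is also poorly established, so I need my own.

I'll subtract blanks, divide by each medium's buffering power, count one ATP per proton and normalize to protein. That gives me G with glucose and an apparent capacity B for each sugar-free fuel. I'll report both, with B/G.

Then I'll redo any derived index using G − B within each experiment. I can only call that a sensitivity estimate, because the background might differ when glucose is present.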